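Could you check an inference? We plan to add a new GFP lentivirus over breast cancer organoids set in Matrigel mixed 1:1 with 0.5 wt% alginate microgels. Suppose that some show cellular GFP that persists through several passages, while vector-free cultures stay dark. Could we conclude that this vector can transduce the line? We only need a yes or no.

Your vector has to cross a mixed gel, and a mixture can be far more permeable than its ingredients suggest. That misleads people whenever their conclusion depends on how much gets through. This composite allows nearly 90% of such organoids to be labeled, against almost none in set Matrigel, probably through better access. Neither Matrigel's behavior nor bulk alginate's pore size predicts that.

Your conclusion, however, needs no estimate of delivery. The microgels may well increase the number of green organoids, but lasting expression means that cells were transduced, however easily the vector arrived. Run it as planned, compare with the vector-free cultures, and report that result as a yes.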